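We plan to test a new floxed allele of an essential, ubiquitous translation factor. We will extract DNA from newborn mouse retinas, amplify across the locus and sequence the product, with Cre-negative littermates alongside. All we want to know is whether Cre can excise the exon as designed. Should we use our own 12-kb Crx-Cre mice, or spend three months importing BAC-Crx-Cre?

A supposedly cell-specific tool often reaches additional populations, which misleads whenever the result is credited to the intended cells alone. The Pitx3-eGFP reporter, for instance, collects other neurons along with dopamine neurons, distorting their pooled RNA profile.

Your 12-kb line does recombine in pigment epithelium and brain. With an essential gene it can cause retinal whorls and systemic illness, so assigning a developmental defect to photoreceptors calls for the 219-kb BAC line.

You, however, are assigning nothing to a cell type. A correct deletion junction shows that the allele works, whichever cell supplied the DNA. Use the mice you have. Cross them to your floxed carriers, take retinas from Cre-positive flox/+ pups, and look for the predicted junction, which should be absent from their Cre-negative littermates.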